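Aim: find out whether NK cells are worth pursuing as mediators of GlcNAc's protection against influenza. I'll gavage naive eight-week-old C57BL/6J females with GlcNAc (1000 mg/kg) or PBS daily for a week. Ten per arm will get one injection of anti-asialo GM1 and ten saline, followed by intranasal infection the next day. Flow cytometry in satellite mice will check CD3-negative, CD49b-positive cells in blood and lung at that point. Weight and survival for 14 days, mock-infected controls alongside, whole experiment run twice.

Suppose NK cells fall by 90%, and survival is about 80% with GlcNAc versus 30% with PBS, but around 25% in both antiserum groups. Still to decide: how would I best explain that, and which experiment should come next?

Your antiserum removes a survival advantage of about 50 percentage points while barely changing the PBS group, so the question is what it removes, and when. One injection typically suppresses NK cells for roughly a week, with gradual recovery afterwards. Their main contribution comes in about the first five days, and deaths usually fall around days six to ten. Depletion therefore covers the relevant period. Returning cells, or the surviving 10%, would tend to preserve protection, so they cannot explain its disappearance.

The opposite timing problem deserves more attention. Rabbit IgG has a half-life of several days, so some will remain when antiviral CD8 T cells expand around days five to eight. These can express asialo GM1, as do basophils, and your day-of-infection NK count won't reveal their loss. To explain your result, however, those cells would have to carry most of GlcNAc's benefit. That is possible, but NK cells are hit earliest, at the highest antibody concentration, and are the leading candidate.

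Could the antiserum simply make everyone too ill to rescue? Broad harm large enough to drag 80% survival down to 25% should push the PBS group from 30% towards zero. It doesn't, which argues against this, although twenty mice per group give only a rough comparison. Similar weight curves and times to endpoint in the two PBS groups would strengthen that argument.

I would say that GlcNAc's protection requires an asialo GM1-sensitive population, most likely NK cells, and that they are worth pursuing. Next, repeat the four-group design with anti-NK1.1 (PK136), which works in C57BL/6J, against an isotype control, maintaining depletion through the first week. Measure lung virus and NK activity around days two to four, and CD8 T cells around day seven. The two reagents have largely different off-target effects, so losing protection again would strongly implicate NK cells.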